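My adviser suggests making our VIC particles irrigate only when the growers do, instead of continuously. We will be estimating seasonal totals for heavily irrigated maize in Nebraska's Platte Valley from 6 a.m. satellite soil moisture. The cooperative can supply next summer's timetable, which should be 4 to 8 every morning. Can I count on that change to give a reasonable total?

Yes, it removes most of the bias in VIC simulations of your setting. With satellite-like noise and sampling, about 15% or less typically remains, whereas treating morning watering as continuous adds roughly half, however good the weekly correlation looks.

Labs do differ in their results, so check your own gain by running identical totals continuously and on the timetable, then comparing mean 6 a.m. moisture. Even a gap just over 0.01 cm³/cm³ corresponds to more than a fifth of seasonal irrigation here.

Get the cooperative's hours and days, and apply them to every particle.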